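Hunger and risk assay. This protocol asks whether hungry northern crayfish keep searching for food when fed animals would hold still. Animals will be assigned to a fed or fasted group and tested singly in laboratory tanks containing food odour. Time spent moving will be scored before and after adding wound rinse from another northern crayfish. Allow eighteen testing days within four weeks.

Eighteen testing days would ordinarily cost eighteen donors, since freezing is assumed to ruin the cue. Yet cut-site rinse kept at −20°C for about a month still suppresses movement in this species.

1. Euthanize at least three donors, including both sexes. Rinse their claw and abdominal cuts with 100 mL of water per animal, then filter and pool, so both hunger groups smell the same donors.
2. Freeze single-day portions straight away, because refreezing is unvalidated.
3. Dilute thawed stock ten- to a hundredfold to stretch the supply. Within 3.5 hours, add 20 mL per 10 L of tank water.
4. Try a four-week-old pilot batch first, because success varies among laboratories and a failed cue could make both groups look fearless. Compare your working dilution with equally diluted fresh rinse and water, scoring change from baseline, with food odour before both periods.
5. If neither rinse works, revisit the dose and assay. If thawed rinse lags, dilute less or use fresh. If it matches fresh and exceeds water, run both hunger groups on frozen portions.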